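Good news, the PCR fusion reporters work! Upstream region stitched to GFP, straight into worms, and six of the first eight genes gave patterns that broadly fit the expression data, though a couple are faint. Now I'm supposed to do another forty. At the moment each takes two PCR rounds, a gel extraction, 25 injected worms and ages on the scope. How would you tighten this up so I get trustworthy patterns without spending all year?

Drop the gel extraction and work in batches of eight to twelve.

1. Make one large stock of the GFP fragment, fuse using diluted first-round products and nested primers, and inject unpurified if the right band dominates.
2. Inject 10 to 15 worms per gene. Using pha-1 rescue at 25°C saves most of the picking.
3. Keep two or three independent lines, and trust only patterns they share.
4. Image about ten animals per line at fixed stages and settings against a tissue checklist. Include a marker-only control, and be wary of posterior gut signal, a common artifact.

Save faint, blank or conflicting genes for a second pass with more DNA, a longer region or the native introns, since upstream fusions miss tissues that need intronic enhancers. Try co-injecting all the introns as short, purified PCR products at 2 to 6 ng/µL each. This may not work for every gene, so compare with your original lines. Forty should take roughly three months.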